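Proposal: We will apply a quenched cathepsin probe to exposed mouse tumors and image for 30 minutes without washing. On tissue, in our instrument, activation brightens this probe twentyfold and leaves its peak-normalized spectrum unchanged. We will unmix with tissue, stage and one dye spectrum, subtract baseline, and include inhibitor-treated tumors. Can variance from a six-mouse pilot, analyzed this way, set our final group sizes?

Review: I paused over the unreacted reagent left in the field, since any second emitter can be mistaken for the one of interest. Apparent fading of a voltage indicator in brain slices may arise that way, from the dimming glow of the tissue itself. With quenched probes, light from intact molecules can pass for activation, and it merits its own component when its spectrum is shifted.

That separation requires a difference in shape, however, and this probe has none under the proposed conditions. Two identical references would merely trade weight erratically and add noise. One dye spectrum, baseline subtraction and an inhibitor control is the appropriate analysis. Run the pilot as written and size the groups from it.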